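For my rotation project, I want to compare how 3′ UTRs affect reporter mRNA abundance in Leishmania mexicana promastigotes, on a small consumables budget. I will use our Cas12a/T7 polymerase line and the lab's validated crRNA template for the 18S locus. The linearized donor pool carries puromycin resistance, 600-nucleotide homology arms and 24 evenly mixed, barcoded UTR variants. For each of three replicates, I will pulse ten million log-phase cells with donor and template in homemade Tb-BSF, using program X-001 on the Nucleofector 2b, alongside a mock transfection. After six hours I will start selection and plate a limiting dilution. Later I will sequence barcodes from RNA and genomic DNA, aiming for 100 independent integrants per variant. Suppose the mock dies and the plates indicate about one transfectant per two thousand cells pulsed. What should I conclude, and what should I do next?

One transfectant per two thousand cells, from ten million pulsed, gives me about 5,000 per replicate, or roughly 210 per variant. My target requires 2,400 in total, so I have about twice what I need. With an even pool, sampling alone would scatter each variant by around 14 integrants, and even a variant recovered at half the average rate would sit near my target.

Could that count be misleading? The dead mock argues against untransfected cells surviving puromycin. Division before plating could make sisters look independent, but six hours is less than a typical doubling, especially just after a pulse, so any inflation should fit within my margin. Resistance does not strictly prove correct integration, yet a linear donor with long homology arms and a validated cut makes episomes or stray insertions unlikely to dominate. The limiting dilution estimate is itself rough, though cells that fail to grow out alone would tend to make it conservative.

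As for the comparison, the 18S locus is repeated, so integrants may differ in position or carry more than one copy. Averaging over a couple of hundred integrants should smooth out position effects, and dividing RNA counts by genomic DNA counts corrects for copy number and for unequal growth during selection. Three separate transfections will show me how much noise remains. Nothing here suggests that the homemade buffer or the pulse program is limiting me, and a higher efficiency would buy very little precision for the cuvettes and donor it would consume.

I conclude, with reasonable confidence, that the transfection worked well enough, and I will carry on unchanged. I will expand the three selected pools separately, harvest RNA and genomic DNA from the same log-phase cultures, and compare each variant's RNA-to-DNA barcode ratio across replicates.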